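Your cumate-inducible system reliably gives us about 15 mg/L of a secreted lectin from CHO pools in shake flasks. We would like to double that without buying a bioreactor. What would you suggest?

I would first try a fed-batch with a temperature shift, since keeping more cells productive for longer often doubles a batch titre.

1. Grow the pool in a rich production medium to about 4 to 6 million cells/mL, with viability above 95%, before adding your usual cumate dose.
2. Move to 32°C at induction or a day later, which prolongs viability and often helps folding.
3. Add the medium's matching feed, typically 3 to 5% of culture volume every other day, and keep glucose around 3 to 6 g/L.
4. Fill vented flasks to only a fifth of their volume and shake at about 130 rpm on a 25 mm orbit to maintain oxygen supply.
5. Harvest when titre plateaus or viability approaches 75%, usually 10 to 14 days after induction.

Compare your current process with feed alone and feed plus cooling in duplicate 25 mL cultures, adding a higher cumate dose if you have never titrated it.

If you already feed and cool, reselect the pool more stringently or screen a few dozen minipools, allowing six to eight weeks.

Also blot the cell pellet alongside the supernatant, because lectins can bind their producer cells. If a wash with 0.1 M competing sugar releases much protein, adding that step at harvest is an easy gain.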